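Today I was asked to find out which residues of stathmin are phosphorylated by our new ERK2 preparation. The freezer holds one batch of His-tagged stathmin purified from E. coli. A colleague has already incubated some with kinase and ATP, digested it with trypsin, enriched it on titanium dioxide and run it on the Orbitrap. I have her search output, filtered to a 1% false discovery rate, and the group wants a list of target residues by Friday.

A list like hers arises when enrichment concentrates every phosphopeptide in the tube, including traces that could come from the bacterial host, contaminating kinases or carryover. The search then identifies them without knowing their origin. Background could account for as much as half of her sites, although experience differs between laboratories, so I must measure it in our batch.

I need at least three stathmin-plus-ATP reactions without ERK2 and three with it, all digested, enriched, measured and searched identically. One control will not do, because faint sites come and go between runs. I will add β-casein before digestion and inject the controls first.

Then I will count detections per site, extract peak areas from every run, even where the peptide was not identified, and normalise to the spike. A site earns the label of ERK2 target only if it rises reproducibly above the controls, beyond the replicate scatter. The control results will go beside each residue. If Friday comes first, I can say only that these sites were detected.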